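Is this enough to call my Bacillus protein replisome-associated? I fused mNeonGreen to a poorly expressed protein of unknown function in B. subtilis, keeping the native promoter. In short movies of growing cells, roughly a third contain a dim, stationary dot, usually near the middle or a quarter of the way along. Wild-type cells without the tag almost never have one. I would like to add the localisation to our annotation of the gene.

Not yet. Wild-type cells only tell you about autofluorescence and noise. Unfused fluorescent protein can itself produce stationary-looking dots in up to about a third of cells. Experience differs between labs and may not transfer to Bacillus, so test it yourself.

Most importantly, express mNeonGreen alone using your gene's transcription and translation signals, and compare brightness and growth. Score stable and transient dots separately over independent experiments. With stable-dot fractions f for the fusion and b for this control, the specific fraction is roughly (f − b)/(1 − b), assuming independence. A few points' difference is unconvincing.

Next, image washed stationary-phase cells in salts, confirming that they aren't growing. Claim replication-associated binding only if your growing fusion exceeds both controls. Position adds little, since chance alone puts a fraction equal to window length divided by nucleoid length in your windows.

Finally, image replisome subunits of known stoichiometry to learn how few copies you can see. If your protein shows no excess, write "not detected at that limit". Sparse or brief binding remains possible.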